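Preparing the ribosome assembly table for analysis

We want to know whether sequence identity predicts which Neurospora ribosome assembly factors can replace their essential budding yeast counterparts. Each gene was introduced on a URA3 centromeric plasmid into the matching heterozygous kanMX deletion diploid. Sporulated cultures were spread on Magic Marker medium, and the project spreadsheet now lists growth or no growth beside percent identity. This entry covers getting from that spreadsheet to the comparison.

1. Treat "no growth" as provisional. Plating can lose roughly a third of true replacements, including partial ones, and sometimes misses yeast's own gene. Those errors could distort the identity trend.
2. Dissect tetrads for every negative or doubtful row, alongside empty vector and the native gene. Allow a week on nonselective medium so that slow spores appear.
3. Begin with twenty tetrads and continue to about fifteen plasmid-bearing wild-type spores, because a similar number of deletion spores will then have inherited the plasmid.
4. Replica-plate all survivors, including tiny colonies and third spores. G418 resistance shows the deletion, while growth without uracil and failure on 5-FOA show plasmid dependence.
5. Enter recurring rescue as "complements", adding "partial" for colonies consistently smaller than native rescues. Enter "does not complement" only if adequate dissection finds none and the native gene rescues. Native failure or surviving empty-vector deletion spores means "unresolved".
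6. Confirm plasmid dependence of plating positives, then compare identities using resolved genes only.

The miss rate is uncertain and laboratories' results are mixed, so keep both assays in separate columns and check how many calls change.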